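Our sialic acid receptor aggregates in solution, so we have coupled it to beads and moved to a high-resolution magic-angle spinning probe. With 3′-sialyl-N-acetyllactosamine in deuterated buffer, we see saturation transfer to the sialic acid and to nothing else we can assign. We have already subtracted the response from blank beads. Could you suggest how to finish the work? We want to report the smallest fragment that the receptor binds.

Plan on three more rotors, because your spectrum cannot tell you whether galactose is dispensable. Spinning narrows the lines, but you still observe only nonexchangeable protons close to the protein. Galactose can make contact around O4 and C6, where the nearby protons are hard to resolve, while H1 and the linkage proton H3 remain quiet. Losing just 1.4 kcal/mol from such contacts weakens affinity about tenfold, which can put a weak ligand below detection. The evidence for such hidden requirements is limited, so let your own receptor decide.

1. Load one rotor with your present glycan, one with its 6′ isomer and one with 2-O-methyl-α-Neu5Ac, each at 2 mM.
2. Keep the bead batch, temperature, spinning rate and saturation time constant, and subtract a blank for each sugar.
3. Read the results together. Three positives mean that sialic acid is enough. A positive for the parent alone implicates galactose and its linkage. Failure of just the isomer suggests a clash, whereas failure of just the glycoside suggests additional contacts available with either linkage.
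4. Check negatives by competition against the parent, since a tight, slowly released ligand can also give no signal.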